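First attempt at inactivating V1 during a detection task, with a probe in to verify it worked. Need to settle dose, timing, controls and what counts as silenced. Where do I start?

Start with muscimol in a pilot session outside the task. Assuming mice:

1. Inject 100 nL of 1 mg/mL at 30 nL/min, about 400 µm deep, at the stimulus's retinotopic location. Leave the pipette for five minutes.
2. Record 15 minutes of baseline about 300 µm away, and test 30 to 90 minutes after injection.
3. Define silencing beforehand, say over 90% fewer evoked spikes in every layer at fixed thresholds. Small residual spikes may be thalamic axons, even if their rate fell sharply. Look for a slow, widespread second peak in their averaged waveforms. These signs aren't universal, so check by silencing dLGN before discounting them.
4. Alternate with saline sessions 48 hours apart. Include ipsilateral stimuli and catch trials to expose motor or motivational effects.
5. Check spread, which can exceed 1 mm, by recording outside V1 and confirming that dLGN still responds.

If deep layers keep firing, split the dose between 300 and 700 µm. For trial-by-trial control, activate inhibitory neurons optogenetically.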